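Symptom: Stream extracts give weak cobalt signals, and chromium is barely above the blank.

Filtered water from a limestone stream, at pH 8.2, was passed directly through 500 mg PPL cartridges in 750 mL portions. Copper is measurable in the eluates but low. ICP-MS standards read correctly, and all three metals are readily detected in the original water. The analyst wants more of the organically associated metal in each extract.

Most organic ligands carry a charge at pH 8.2 and escape the cartridge, taking their metals along. Repeat with filtrate adjusted to pH 2 using trace-metal-grade HCl, on cartridges conditioned with methanol and 0.01 M HCl. Although acid breaks some complexes, carbon retention improves about fourfold, so copper should roughly double, cobalt quadruple and chromium rise tens of times. Streams vary, so confirm this with blank-corrected replicates at each pH. A stronger signal does not demonstrate intact complexes, and this remedy stops helping copper and nickel by a salinity of about 17.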